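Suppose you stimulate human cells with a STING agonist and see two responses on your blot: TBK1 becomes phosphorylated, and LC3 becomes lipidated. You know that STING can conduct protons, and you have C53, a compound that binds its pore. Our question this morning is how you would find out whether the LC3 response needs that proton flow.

Everything turns on when you add C53. Given alongside the agonist, it can hold STING in puncta short of the Golgi. Those puncta still activate TBK1, so your blot looks reassuringly selective even though STING never reached the vesicles where lipidation happens. Instead, time Golgi arrival by microscopy, and add C53 at that peak, usually 30 to 60 minutes in, before LC3 puncta form. Harvest two hours after stimulation, and confirm by confocal imaging that STING entered and left the Golgi. Not every laboratory sees the trapping, so examine your own cells.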